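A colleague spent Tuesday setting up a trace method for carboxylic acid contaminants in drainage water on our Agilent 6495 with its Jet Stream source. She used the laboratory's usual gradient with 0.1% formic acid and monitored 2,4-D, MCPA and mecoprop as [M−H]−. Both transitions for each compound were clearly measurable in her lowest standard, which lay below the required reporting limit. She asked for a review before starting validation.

The additive would deserve another look if she were measuring sartans as [M+H]+. On this source, most of those drugs can respond about ten times more strongly when 1 mm ammonium fluoride, meaning one millimole per liter, replaces 0.1% formic acid. However, that gain is specific to the compound class. Her targets are phenoxy acid herbicides in negative mode, for which the two additives should differ by only a few tens of percent. She already has the sensitivity she needs, so she should keep formic acid and begin validation.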